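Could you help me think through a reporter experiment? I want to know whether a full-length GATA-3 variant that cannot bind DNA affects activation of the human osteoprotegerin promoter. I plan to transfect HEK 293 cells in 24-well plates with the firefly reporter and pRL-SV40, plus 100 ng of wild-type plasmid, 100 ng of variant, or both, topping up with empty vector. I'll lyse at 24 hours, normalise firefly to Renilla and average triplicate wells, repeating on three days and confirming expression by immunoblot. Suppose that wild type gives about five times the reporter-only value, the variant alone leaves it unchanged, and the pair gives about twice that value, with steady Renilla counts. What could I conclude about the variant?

The variant alone leaves the reporter at baseline, so, provided the immunoblot shows that it is expressed, it cannot activate this promoter. The mixed wells tell you more. They contain the same 100 ng of wild-type plasmid as the wild-type wells, so an inert variant would leave activation at about fivefold. A fall to twofold removes roughly three quarters of the increase above baseline.

Could a second overexpressed regulator simply be using up shared transcriptional machinery? A general shortage large enough to cause that drop should also lower SV40-driven Renilla or the promoter's basal activity with the variant alone. Neither changes, and total DNA is matched, so this is an unlikely explanation. Your planned blot will also help confirm that expression holds up in the mixed wells.

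The interference is therefore directed at activation by GATA-3. A full-length protein that cannot bind DNA can retain its protein interaction surfaces, so it might tie up wild-type GATA-3 or a partner that GATA-3 needs. The assay does not distinguish these routes, but both are forms of dominant-negative action.

If the pattern holds across the three days, you can conclude that the variant has lost the ability to activate the osteoprotegerin promoter and acts as a dominant negative in this assay, substantially inhibiting wild-type GATA-3 at a 1:1 plasmid ratio.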